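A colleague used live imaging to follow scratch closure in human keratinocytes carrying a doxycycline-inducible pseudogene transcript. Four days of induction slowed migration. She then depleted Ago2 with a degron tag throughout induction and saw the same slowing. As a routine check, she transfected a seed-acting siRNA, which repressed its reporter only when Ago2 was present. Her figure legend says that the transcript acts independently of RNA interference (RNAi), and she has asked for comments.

Movies like these can arise in two ways. The transcript may act outside RNAi, or its fragments may repress genes through the remaining Argonautes, since seed repression requires no slicing. Her check cannot distinguish these, because cells lacking Ago2 can stop responding to transfected siRNAs and still respond to expressed hairpins. Removing the protein with a degron leaves the same gap as deleting its gene.

She should put at least two established seed-acting shRNAs and a scrambled hairpin into comparable inducible vectors, select them alike, and induce for four days. After confirming expression, she should measure each hairpin's effect against scrambled, separately with and without Ago2. Not every lab sees delivery make a difference, and this will show whether it does in her keratinocytes.

If depletion disables the hairpins while migration stays slow, she has evidence against RNAi. If they remain active, she should also remove Ago1 and Ago3, repeat the controls and measure Ago4. For now, the legend should read, "Ago2 is not required in these cells, and RNAi remains possible."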